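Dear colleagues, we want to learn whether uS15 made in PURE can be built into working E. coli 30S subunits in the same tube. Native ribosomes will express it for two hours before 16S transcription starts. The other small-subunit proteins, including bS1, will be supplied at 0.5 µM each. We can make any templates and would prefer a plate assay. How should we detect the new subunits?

The usual fear is that an early-binding protein will arrive too late, but your two-hour lead takes care of that. What concerns us is that the machinery making the parts has the same activity as the finished product. You can't leave it out, so any assay has to tell the two apart, and a small failure to do so counts heavily when the product is feeble.

Subunits made from unmodified parts are less active than your native ones. A little native translation of the reporter could therefore pass for successful uS15 incorporation, or conceal a real dependence on it.

We suggest a fluorescent reporter with a published orthogonal Shine–Dalgarno (SD) sequence, and its matching anti-SD in your 16S. Qualify it in your own PURE first, because labs get different answers, ranging from undetectable leak to about 10% of normal expression.

Run that reporter and a normal one against native and engineered subunits separately, including a blank without 16S. Leak is native output from the candidate divided by native output from the normal reporter. Discrimination is engineered output divided by native output, both from the candidate.

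If it leaks, you could give the reporter the complement of the standard strong SD and complement the anti-SD to match. This can improve discrimination and cut leak to background, about 2%, though that figure rests on one reporter. These subunits accept various SDs, which is harmless here, as only the native ribosomes have to be selective. Leave a normal SD on uS15, start with native 30S at just 0.03 µM, and confirm that the complete mixture gives background when the 16S template is omitted. Because subunits lacking uS15 retain some activity, also compare reactions with and without the uS15 template, and credit only the increase to its incorporation.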